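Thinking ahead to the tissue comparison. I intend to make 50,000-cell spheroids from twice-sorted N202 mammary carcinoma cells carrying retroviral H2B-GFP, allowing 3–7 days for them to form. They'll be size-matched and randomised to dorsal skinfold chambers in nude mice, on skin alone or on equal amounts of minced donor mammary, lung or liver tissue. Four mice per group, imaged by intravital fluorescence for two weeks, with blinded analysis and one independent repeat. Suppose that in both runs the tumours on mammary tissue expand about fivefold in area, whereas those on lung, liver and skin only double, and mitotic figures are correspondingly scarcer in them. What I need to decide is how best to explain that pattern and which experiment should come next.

The best explanation is that mammary tissue provides a local environment that favours proliferation of these cells, and the next experiment should ask whether it acts directly or through blood supply. Lung and liver control for simply adding minced tissue, while size matching, randomisation, blinding and the repeat make chance or bias unlikely. The matching difference in mitoses indicates that the extra area reflects cell division. I will repeat the chambers with early imaging of perfused vessels and mitoses, with and without VEGF blockade, and culture spheroids in medium conditioned by each tissue. Earlier perfusion and an advantage lost on blockade would favour angiogenesis, whereas mammary-specific stimulation in culture would indicate a direct soluble signal.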